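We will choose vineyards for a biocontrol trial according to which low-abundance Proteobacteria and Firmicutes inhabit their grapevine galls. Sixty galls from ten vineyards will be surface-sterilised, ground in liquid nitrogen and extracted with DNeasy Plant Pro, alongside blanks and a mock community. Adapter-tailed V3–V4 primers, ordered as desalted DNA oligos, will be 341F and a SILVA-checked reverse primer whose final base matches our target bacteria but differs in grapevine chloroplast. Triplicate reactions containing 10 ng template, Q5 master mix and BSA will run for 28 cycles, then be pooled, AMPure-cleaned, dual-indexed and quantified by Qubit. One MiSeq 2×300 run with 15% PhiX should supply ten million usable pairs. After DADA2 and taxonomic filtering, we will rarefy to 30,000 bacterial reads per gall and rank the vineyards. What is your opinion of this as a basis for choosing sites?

The sequencer will count whatever your primers amplify, and in ground gall tissue, plastid and mitochondrial rRNA genes may greatly outnumber bacterial copies. Ten million pairs across sixty galls gives roughly 165,000 each before controls, so about a fifth must be bacterial to reach your rarefaction depth. The ranking therefore depends on excluding host DNA effectively.

Reagent contaminants could resemble rare Proteobacteria, but your blanks address that. Poor lysis could hide Firmicutes, although grinding and bead beating help, and a whole-cell mock would reveal a serious bias. The PhiX allowance should be adequate for a low-diversity library.

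The main difficulty is combining a single terminal mismatch with Q5. That discrimination requires the polymerase to stall at an unpaired 3′ base. Q5 has a proofreading exonuclease that removes such bases and then extends the shortened primer, and ordinary desalted oligos have no protection against it. Your reverse primer would therefore be edited to fit the chloroplast template, after which the products would amplify efficiently. Findings on this are mixed, however, and not every lab sees proofreading restore chloroplast amplification. The SILVA check cannot predict this, and neither blanks nor a purely bacterial mock would reveal it, because they contain no plastid DNA. Qubit yields would look healthy too.

Filtering would remove the chloroplast sequences afterwards, but could not recover the lost depth. If, for illustration, 95% of reads were host, you would keep roughly 8,000 bacterial reads per gall. Rarefaction would then discard many galls and favour those with heavy bacterial loads, distorting your choice of vineyards.

I am fairly confident that the protocol as written risks an unreliable ranking, so I would make two changes. Order the reverse primer with phosphorothioate bonds at its last three or so 3′ linkages, so that the discriminating base resists removal by Q5. Then sequence a small pilot of several real galls and the mock, confirming that bacterial reads comfortably exceed a fifth once both plastid and mitochondrial reads are counted. If that holds, the survey should be a reasonable basis for choosing sites.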